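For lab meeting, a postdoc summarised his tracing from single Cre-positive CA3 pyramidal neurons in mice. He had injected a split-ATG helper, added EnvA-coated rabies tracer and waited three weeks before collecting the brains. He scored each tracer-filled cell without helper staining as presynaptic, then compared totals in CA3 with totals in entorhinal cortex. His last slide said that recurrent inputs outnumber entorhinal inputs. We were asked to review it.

Run several no-Cre mice with the same injections and three-week survival before keeping that slide. Even this helper can leak enough TVA to admit tracer without visible tag, creating false CA3 inputs as numerous as one neuron's real labelled partners. Entorhinal cortex should remain clear; verify that in the controls. Calculate (mean CA3 count − mean control count)/mean entorhinal count. Next, substitute the largest control count, brain by brain. If the recurrent excess disappears, these data do not establish that recurrent inputs predominate.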